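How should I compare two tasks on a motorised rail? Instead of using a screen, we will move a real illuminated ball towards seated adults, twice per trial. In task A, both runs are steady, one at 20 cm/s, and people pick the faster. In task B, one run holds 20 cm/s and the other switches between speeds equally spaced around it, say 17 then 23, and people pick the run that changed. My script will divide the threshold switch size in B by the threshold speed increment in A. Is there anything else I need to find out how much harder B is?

That quotient could tell you that B is roughly 40% to 100% harder when people are just as sensitive in both tasks. Going from 17 to 23 counts as 6 cm/s in your script, but the two runs differ by only 3 cm/s at either end. Task A is already scored by the difference between runs. This mismatch comes from the speeds you chose, so it applies on a rail just as it does on a screen.

Give every B trial the value d = final speed − 20, and every A trial the value Δ = faster speed − 20. Fit proportion correct against each, take the 75% points, and calculate d/Δ with a confidence interval, ideally testing the same people on both. Also list the threshold for the entire switch, 2d, under its own heading.

A ratio around 1 would leave you without evidence that B is harder, although matching thresholds alone cannot demonstrate equal sensitivity. Change the script to output both scales, and call B harder only if the interval for d/Δ lies above 1.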